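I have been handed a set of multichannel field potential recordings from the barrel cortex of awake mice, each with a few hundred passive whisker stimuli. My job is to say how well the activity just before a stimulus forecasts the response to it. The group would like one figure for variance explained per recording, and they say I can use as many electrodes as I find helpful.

Extra electrodes are unlikely to help, so I'll take one near layer 4 and use its onset level and synchronization ratio. My effort belongs in that ratio's numerator. Keeping 1–5 Hz, a convention from anesthesia, could leave me with only two thirds of the attainable score. I'll hold the denominator at 1–50 Hz power, vary the numerator's lower edge, and sweep its upper edge from 5 through 40 Hz, since the best often lies beyond 20. Training folds will pick each recording's band, which I'll report beside its score on untouched trials.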